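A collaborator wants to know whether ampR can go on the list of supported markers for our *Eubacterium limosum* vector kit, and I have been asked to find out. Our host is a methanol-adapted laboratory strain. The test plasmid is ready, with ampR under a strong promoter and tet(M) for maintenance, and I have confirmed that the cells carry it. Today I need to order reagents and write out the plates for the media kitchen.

The routine choice would be ampicillin plates in threefold steps, dropping the gene if it shows no benefit. That could mislead me twice. In this species, ampR can fail on ampicillin agar yet work with carbenicillin or in broth. Even with carbenicillin, 10 µg/ml may let both strains through while 30 stops both.

I am therefore ordering both drugs. For each, I will request agar and broth at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, plus drug-free controls. The marked strain and its parent will sit side by side on each plate.

Selection should be possible from the dose that first clears the parent up to the last one the marked strain tolerates. My guess is roughly 15–25 µg/ml carbenicillin, but the basis is slight and our adapted host needs its own measurement. A tie means adding doses just below the shared cutoff.

Before listing ampR, I will recover new transformants, verify their plasmid and check that a no-DNA plate stays empty. The kit entry will state the outcome for every drug and medium.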